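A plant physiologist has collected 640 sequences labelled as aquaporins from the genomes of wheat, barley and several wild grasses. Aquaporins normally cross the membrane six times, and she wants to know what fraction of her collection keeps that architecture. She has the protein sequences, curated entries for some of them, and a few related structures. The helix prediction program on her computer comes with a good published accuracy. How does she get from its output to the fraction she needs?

A hasty estimate would use the published accuracy as the error rate and call any excess of odd counts biological.

To see why that fails, let subfamily k make up a fraction f(k) of the collection, and let the program count its members correctly with probability a(k). Then

family accuracy = Σ f(k) × a(k).

A benchmark removes redundancy, so it averages over many different proteins. A family grows by duplication and speciation, so its members tend to succeed or fail together. If one subfamily supplies half the sequences and shares a helix that the program always misses, accuracy cannot exceed one half. Neither a familiar fold nor the use of profiles prevents this.

The procedure follows from needing both terms.

1. Establish the collection's composition and expected six-helix fraction from curated annotation, since labels admit nonmembers.
2. Remove transit and signal peptides, which can mimic helices. After removing a signal peptide, fix the new N-terminus as non-cytosolic.
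3. Measure a(k) for several different algorithms on well-characterized members of each large subfamily. This matters most, because no published score supplies it.
4. Import experimental topology from homologs with over 40% identity, over 80% of the query's length, and every helix aligned.
5. Weight predictors by per-protein accuracy, from 0 to 1, and experiments by about 20, so that evidence outvotes shared errors. At each residue, support = weight giving a label / total weight. Constrain a topology hidden Markov model with these supports.
6. Average the labels' posterior probabilities along the best path to obtain reliability. Start with a cutoff of 0.85 and recalibrate it on known members.
7. Inspect counts other than six, split votes and low reliabilities before reporting the fraction.

Experience with this approach comes from GPCRs and older software, and differs between labs, so she must check it on her own aquaporins.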